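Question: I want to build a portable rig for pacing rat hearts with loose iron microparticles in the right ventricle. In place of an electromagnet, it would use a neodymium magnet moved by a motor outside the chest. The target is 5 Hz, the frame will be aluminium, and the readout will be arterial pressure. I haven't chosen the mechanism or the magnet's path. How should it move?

Best answer: Your source of force can be weakened by distance but never switched off. Whenever a loose body is meant to hit something repeatedly, leftover attraction may keep it seated, so that each intended collision becomes a mere rise in load.

With electromagnets, a background of just a fifth of the peak current almost eliminates pacing in rats, probably for this reason. Your equivalent is the field remaining at the far end of the magnet's travel. I would therefore suspect that a short-stroke crank will retain the iron very well and hardly pace. Its smooth motion is another concern, since sinusoidal drive works poorly in isolated hearts. Neither a calculated force nor a good near-to-far ratio can settle whether your rig will work.

Design for essentially no field at the heart during most of the cycle, and tolerate some escape of particles. Park the magnet to give about 0.2 T and 42 T/m during injection and for 30–60 seconds more. Then try a path that brings it closer for about 40 ms and swings it well clear for 160 ms, with transitions of around 20 ms. Verify this with a Hall probe at the heart's position. If it won't capture, substitute a coil giving brief, zero-baseline pulses, without reinjecting. Capture then would show that the iron was present and that your magnet's field cycle needs changing.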